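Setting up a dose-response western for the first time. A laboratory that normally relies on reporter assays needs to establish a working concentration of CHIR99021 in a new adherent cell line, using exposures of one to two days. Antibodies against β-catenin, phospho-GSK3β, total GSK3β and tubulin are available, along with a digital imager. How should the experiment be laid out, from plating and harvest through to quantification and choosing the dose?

Run a seven-point dose series at 24 and 48 h, with β-catenin normalised to tubulin as the readout. Leave out the GSK3β antibodies, since CHIR99021 competes with ATP and Ser9 phosphorylation does not reliably track its effect. Total GSK3β is no use as a loading control either, because a day or two of treatment can lower it in some cells.

- Seed six-well plates to reach 70 to 80% confluence at harvest, often 1 to 2 × 10⁵ cells per well, and treat the next day.
- Use 0, 0.3, 1, 2, 3, 6 and 10 µM from a 10 mM stock, with 0.1% DMSO throughout. Refresh at 24 h, and photograph the wells to record toxicity.
- Wash with cold PBS, scrape into 100 to 150 µl of RIPA with protease inhibitors, clear by spinning, and measure protein by BCA.
- Load 15 µg per lane on a 10% gel, keeping each complete series on one gel. Wet transfer at 100 V for 60 to 75 minutes, and check with Ponceau.
- Block in 5% milk in TBST and cut at about 70 kDa, so that β-catenin (92 kDa) and tubulin (about 50 kDa) can be probed separately. Start at 1:1,000 and 1:5,000 respectively, overnight at 4 °C, followed by an hour in secondary.
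- Quantify unsaturated images, subtract background, and express each ratio relative to the DMSO control from the same time point. Include a 5, 10 and 20 µg dilution series on the first run, because tubulin saturates easily.

Plot three independent experiments against log dose, and choose the lowest concentration that gives a near-maximal response with healthy cells. This is often 3 to 6 µM. If there is no plateau, take the lowest dose that gives a strong, reproducible rise.

A flat curve in an epithelial line often means that junctional β-catenin is masking the change, so try a cytosolic digitonin extract. A TOPFlash reporter or AXIN2 qPCR at the chosen dose will confirm that transcription follows.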